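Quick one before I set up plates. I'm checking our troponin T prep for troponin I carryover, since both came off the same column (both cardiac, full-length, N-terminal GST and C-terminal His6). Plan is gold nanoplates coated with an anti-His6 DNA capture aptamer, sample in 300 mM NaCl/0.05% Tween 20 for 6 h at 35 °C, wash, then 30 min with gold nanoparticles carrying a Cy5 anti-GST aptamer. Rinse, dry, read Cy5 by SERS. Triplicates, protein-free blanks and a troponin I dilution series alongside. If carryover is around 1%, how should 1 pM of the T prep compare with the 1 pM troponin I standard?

The SERS signal reports Cy5 held on the plate, which requires something that bridges an anti-His6 aptamer and an anti-GST aptamer. Neither reagent recognises troponin itself. Both proteins carry both tags, so troponin T completes the sandwich just as troponin I does, and the assay counts doubly tagged molecules of either kind.

The deciding case is a T prep containing no troponin I at all. At 1 pM it would still supply 1 pM of doubly tagged protein and give a signal comparable to the standard. With 1% carryover, about 10 fM of that total would be troponin I, but the number of detectable molecules would be essentially unchanged. Protein-free blanks would look clean and the dilution series could look excellent, so neither would expose the problem.

The two proteins might differ in tag accessibility, aggregation or adsorption losses, and basic troponin I could stick to DNA differently, although the salt and Tween should limit this. Such effects could plausibly shift the response by a modest factor. However, troponin T would have to respond well over a hundred times more weakly for a 1% contaminant to dominate, and nothing about these matched constructs suggests that.

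The 1 pM T prep should therefore read roughly the same as the 1 pM troponin I standard, rather than 1% of it, and would falsely suggest that the prep is largely troponin I. Before setting up plates, replace at least one aptamer with a reagent specific for cardiac troponin I, preferably the capture reagent, or use a troponin I sandwich ELISA at a higher prep concentration. Check cross-reactivity with troponin T purified on a fresh column, and calibrate by spiking troponin I into that material at around 0.1 to 5%, since the two subunits can associate and mask binding sites.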